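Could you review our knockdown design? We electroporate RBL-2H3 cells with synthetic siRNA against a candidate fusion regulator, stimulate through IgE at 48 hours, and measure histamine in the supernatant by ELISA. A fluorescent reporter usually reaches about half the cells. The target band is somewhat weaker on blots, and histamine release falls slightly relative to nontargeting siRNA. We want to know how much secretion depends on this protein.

Cells that missed the siRNA still release histamine into the same supernatant, so a strong defect could look mild. Enrich for successful delivery with one day of G418, which fits your existing schedule.

1. Co-electroporate each siRNA, including the nontargeting control, with an empty plasmid carrying a mammalian neomycin-resistance cassette. The siRNA alone gives no protection.
2. Start with at least double your usual cell number, and allow 24 hours of drug-free recovery.
3. Give every group 0.6 mg/ml G418 from hour 24 to hour 48.
4. Rinse off dead cells, replate equal viable numbers, sensitize with IgE and stimulate.
5. Measure histamine in supernatants and lysates, and report supernatant/(supernatant + lysate). Include unstimulated wells for each siRNA.

First try this with an EGFP resistance plasmid. A half-positive culture can approach 90% positive, but the supporting evidence is narrow, so check by flow cytometry. Plasmid uptake is only a proxy for siRNA delivery, so also blot selected and unselected cells to confirm that knockdown deepens. Make sure selected controls still respond well to antigen.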